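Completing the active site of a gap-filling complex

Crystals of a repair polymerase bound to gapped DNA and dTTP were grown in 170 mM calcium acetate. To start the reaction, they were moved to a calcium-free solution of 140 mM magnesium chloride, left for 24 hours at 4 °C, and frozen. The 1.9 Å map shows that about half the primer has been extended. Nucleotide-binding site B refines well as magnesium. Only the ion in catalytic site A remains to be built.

Begin site A as 0.7 calcium and 0.3 magnesium. Calcium from crystallization can still hold roughly 70-80% of this site after a day in concentrated magnesium. Site B can exchange completely while site A lags, so it does not justify building magnesium in both. Nor does the extended primer, because product accumulates throughout the soak, whereas occupancy describes the moment of freezing.

Refine the two occupancies with a sum of at most one, keeping B-factors near those of the coordinating atoms. Let site B and the product fraction refine independently, and repeat from other starting values.

Then test the assignment. Magnesium or sodium built in place of calcium leaves positive difference density or an unusually low B-factor. Loosely restrained distances to oxygen should be near 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate for mixtures. An anomalous peak supports calcium, but its absence counts only if sulfur or phosphorus peaks appear.

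The starting ratio rests on limited evidence. Report approximate occupancies, and accept a lighter ion if there is no excess scattering.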